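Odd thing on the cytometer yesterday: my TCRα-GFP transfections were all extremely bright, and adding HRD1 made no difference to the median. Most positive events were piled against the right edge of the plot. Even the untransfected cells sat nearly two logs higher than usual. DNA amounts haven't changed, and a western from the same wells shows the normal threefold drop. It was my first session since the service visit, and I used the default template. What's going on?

Your GFP detector voltage or gain is almost certainly too high, probably because the service changed the defaults. Untransfected cells shifting two logs points to the instrument, and events piled at the upper limit all read about the same, hiding the drop. Your western shows that HRD1 is working.

1. Compare the GFP voltage in yesterday's FCS file with that in a good run from before the service. Check that the channel and axis scaling match too.
2. Starting from the old setting, adjust until untransfected cells sit near the bottom of the scale and your brightest sample, TCRα-GFP without added HRD1, has about half a log of headroom. Realignment can mean you need a lower voltage than before.
3. If the settings match but the background remains very high, run QC beads and ask the facility whether the filters or laser power changed, including whether a neutral density filter was removed.
4. Rerun the samples with and without HRD1, redrawing the gates against untransfected cells.

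Yesterday's off-scale values cannot be recovered by rescaling, so use leftover fixed cells if you have them, or repeat the transfection. Once it looks right, save your own template and record the median of a bead peak, so you can return to the same sensitivity after the next service.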